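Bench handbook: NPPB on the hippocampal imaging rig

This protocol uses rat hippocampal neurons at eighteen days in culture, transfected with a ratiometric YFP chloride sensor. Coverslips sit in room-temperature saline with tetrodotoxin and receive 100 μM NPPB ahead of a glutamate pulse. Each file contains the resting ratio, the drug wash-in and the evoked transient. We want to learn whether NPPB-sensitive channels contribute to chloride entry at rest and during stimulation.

Test any wash-in rise as possible chloride entry before blaming pH, because NPPB can depolarize neurons and favor influx through unblocked routes.

1. Wait three to four minutes for a plateau, so that transients have their own baseline.
2. Repeat in gluconate saline with 8 mM chloride. Disappearance supports influx, while persistence suggests pH or optics. Monitor pH, which substitution can change.
3. Record NPPB's effect in current clamp, since a 10 mV depolarization raises equilibrium chloride by about half.
4. Reapply under voltage clamp, because the causal link remains unproven.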